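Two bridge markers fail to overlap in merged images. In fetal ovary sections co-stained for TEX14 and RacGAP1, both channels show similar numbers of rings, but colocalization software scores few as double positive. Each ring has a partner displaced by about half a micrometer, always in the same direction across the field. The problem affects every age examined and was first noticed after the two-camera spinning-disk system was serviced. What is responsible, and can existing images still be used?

The two cameras are almost certainly out of register after the service. A constant shift in one direction points to the optics, since a biological offset would vary with each bridge's orientation. Existing images should be usable after correction.

- To confirm it, image 0.1 to 0.2 µm multicolor beads with your usual objective, dichroic and z-step. They should show the same displacement. Without beads, image one stained section through both channels on a single camera, where the rings should coincide.
- To rescue the data, calculate a transform from the bead stacks, checking z as well as x and y. Translation may be enough, but use an affine transform if errors remain at the corners. Apply it to copies of the raw images, crop the unmatched edges and rerun the analysis.
- To fix the source, ask the facility to realign the cameras and check that the image-splitting dichroic is seated properly.

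Collect the bead images before anyone adjusts the microscope, because they record the error you need to undo. If it has already been realigned, estimate one transform per session from structures visible in both channels, such as autofluorescent red blood cells, and test it on other fields. Avoid aligning rings individually, which would manufacture overlap.

Check pre-service images separately, as they may need no correction. Single-channel counts remain valid, but post-service double-positive scores need recalculating.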